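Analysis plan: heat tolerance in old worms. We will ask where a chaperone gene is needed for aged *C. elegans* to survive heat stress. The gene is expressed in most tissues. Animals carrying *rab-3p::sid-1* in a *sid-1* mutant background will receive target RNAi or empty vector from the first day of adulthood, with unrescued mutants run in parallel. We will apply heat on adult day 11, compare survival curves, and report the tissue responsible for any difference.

Attribute any survival difference to neurons, intestine or both until specificity is verified in old animals. Although considered neuronal, *rab-3* transgenes can express in the intestine from about adult day 5, allowing knockdown there well before the heat challenge. Unrescued mutants cannot expose this because they lack the responsible transgene. Evidence covers few lines, so we will test ours by measuring silencing of a fluorescent reporter in neurons and intestine on days 1, 5 and 11. We will name neurons alone only if silencing stays confined to them or independent evidence excludes other tissues.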